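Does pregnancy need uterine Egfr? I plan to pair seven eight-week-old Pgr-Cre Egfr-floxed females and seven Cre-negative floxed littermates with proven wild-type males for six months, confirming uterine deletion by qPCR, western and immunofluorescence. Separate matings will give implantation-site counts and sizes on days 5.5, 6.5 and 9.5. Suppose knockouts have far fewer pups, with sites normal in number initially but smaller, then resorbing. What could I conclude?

We're relying on Pgr-Cre to make the defect uterine, so let's check where else it acts: the oviduct, pituitary and periovulatory follicle. Egfr matters for ovulation, but if failed ovulation, fertilisation or transport explained the lost pups, we'd see fewer implantation sites. We start with normal numbers.

Could weak corpora lutea cause the later losses? Progesterone would have to be adequate for implantation yet already limit decidual growth a day or two later. That is possible, but less likely than a local defect in tissue where we've confirmed deletion. Serum progesterone from the timed matings would check it cheaply.

We also need the embryos to be competent. Wild-type fathers give each one a working Egfr allele, so these aren't null embryos dying. The mothers lose one Pgr copy to the Cre insertion, but such heterozygotes are normally fertile, so that won't explain extensive resorption.

We can therefore reasonably conclude that uterine Egfr is needed for normal fertility, chiefly to sustain implantation sites after attachment. Small sites that then resorb point to defective decidualisation, which an artificial decidual stimulus in ovariectomised, hormone-replaced females would test directly. Since some pups are born, we'd call this severe subfertility, and we can't yet assign it to stroma or epithelium because this Cre deletes in both.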